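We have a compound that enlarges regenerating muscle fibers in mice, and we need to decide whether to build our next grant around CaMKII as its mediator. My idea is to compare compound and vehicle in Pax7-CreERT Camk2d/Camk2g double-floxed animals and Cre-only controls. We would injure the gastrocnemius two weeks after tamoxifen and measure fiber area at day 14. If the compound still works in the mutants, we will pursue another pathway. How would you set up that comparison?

Your decision depends on the mutants actually lacking CaMKII when you dose them. The protein can remain in dormant satellite cells three months after deletion, and the original fibers retain intact genes. The compound could act through that supply and lead you to abandon the right pathway. Delaying the injury is unreliable, so put the muscle through one complete repair before testing the drug.

1. Begin tamoxifen in both genotypes at four weeks of age, giving six consecutive daily doses and then one a week until week 8 of the experiment. Pilot this if your mice are older.
2. At week 8, inject cardiotoxin without compound. Proliferation should dilute the old protein while knockout nuclei populate the new fibers.
3. Leave the animals to recover for eight weeks.
4. At week 16, prepare myoblasts from the injured muscles of a dedicated cohort and compare CaMKII between genotypes by western blot. If it remains in the mutants, pause and look for fibroblasts or cells that escaped recombination.
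5. Collect fiber areas and Pax7-positive cell counts at this stage to reveal any deficit left by the first repair.
6. With depletion established, reinjure the same gastrocnemius and randomize each genotype to compound or vehicle.
7. Harvest after 14 days and obtain one mean fiber area per mouse from whole sections.
8. Estimate the interaction, with its confidence interval: (compound − vehicle in controls) − (compound − vehicle in mutants).

A clearly reduced benefit in mutants supports CaMKII dependence, although it cannot distinguish action in fibers from action in stem cells. Deletion alone may shrink fibers by only a tenth or so. Six to eight mice per group is a starting point for that difference, and an interaction will generally need more.

Support for this schedule is limited. Blotting fresh satellite cells before the first injury will show how much protein persists in your colony.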